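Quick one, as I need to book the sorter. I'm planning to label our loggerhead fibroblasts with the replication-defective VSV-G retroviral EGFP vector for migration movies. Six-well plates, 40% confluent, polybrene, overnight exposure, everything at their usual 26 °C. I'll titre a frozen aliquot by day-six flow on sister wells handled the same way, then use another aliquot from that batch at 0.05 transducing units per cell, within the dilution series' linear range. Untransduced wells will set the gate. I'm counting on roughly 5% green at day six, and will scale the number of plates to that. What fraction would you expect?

At 0.05 transducing units per cell, Poisson statistics give one minus exp(−0.05), or about 4.9% green. What could make the real fraction fall well short of that?

These are turtle cells at 26 °C, so entry and reverse transcription may be slow, a mammalian or viral promoter may be weak, and the cells might restrict the capsid. If the vector is based on murine leukemia virus, it also needs mitosis, and slowly cycling fibroblasts could lose many incoming particles before they divide. Any of these would matter greatly if the titre came from mammalian cells at 37 °C. But it comes from sister wells at the same temperature, with the same exposure and readout day. A transducing unit here already means a green loggerhead cell at day six, so those losses are included.

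Could something differ between the titration and the real run? Both use frozen aliquots from one batch, so the loss on thawing should match. The dose lies in the linear range, which makes saturation or inhibition by the supernatant unlikely. EGFP protein carried in with the particles might linger in cool, slowly dividing cells, but it should be faint by day six at this dose, and it would contribute to both measurements alike. The untransduced wells take care of autofluorescence. Later silencing could affect the movies, though it would not change the fraction on sorting day.

I can't find a mechanism that would lower the yield without also lowering the measured titre, so I expect about 5% green, with good confidence and ordinary scatter from cell counting and pipetting. Book the sorter and scale the plates as planned.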